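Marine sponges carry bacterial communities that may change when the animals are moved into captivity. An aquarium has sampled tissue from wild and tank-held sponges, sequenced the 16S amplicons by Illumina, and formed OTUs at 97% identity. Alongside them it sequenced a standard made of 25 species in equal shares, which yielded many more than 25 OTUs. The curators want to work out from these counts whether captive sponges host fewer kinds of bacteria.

Most analysts would first lift a frequency threshold, t, until the standard showed 25 OTUs. Consider what passes it:

Observed richness = real OTUs above t + artefacts above t.

In the standard, every real member lies near 1/25, or 4%. Raising t well below that level shrinks only the second term and appears free. In sponges, real frequencies extend down among those of artefacts, so both terms shrink. The standard therefore cannot measure the cost, and t should stay low.

It does measure the second term, which must be reduced at its source. If the standard stays several-fold too rich, search its surplus for mosaics of known members and sequences from neighbouring libraries, and change pipeline. UPARSE, mothur or denoising usually leaves far fewer artefacts than uclust.

Having excluded non-16S reads before clustering, require at least three reads per OTU and, by convention, 0.005% of pooled reads. Pooling N equal libraries dilutes an OTU unique to one N-fold, so it needs N × 0.005% locally. Hence examine nearby thresholds blind, lowering t if credible, locally common OTUs vanish. Then rarefy and check that any captivity effect persists across thresholds.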